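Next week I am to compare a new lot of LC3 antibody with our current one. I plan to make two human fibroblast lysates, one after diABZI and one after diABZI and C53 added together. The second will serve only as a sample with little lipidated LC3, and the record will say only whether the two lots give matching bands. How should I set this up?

I should load the same two lysates on duplicate blots and let the current lot confirm that they differ in lipidated LC3.

Adding C53 with the agonist can keep STING from the Golgi despite continued TBK1 phosphorylation. Labs get differing results there, so a claim about the proton channel would call for imaging and later addition. My record concerns antibody performance, however, and the reason the band is faint has no bearing on that. I will add the compounds together and accept the new lot if the patterns match.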